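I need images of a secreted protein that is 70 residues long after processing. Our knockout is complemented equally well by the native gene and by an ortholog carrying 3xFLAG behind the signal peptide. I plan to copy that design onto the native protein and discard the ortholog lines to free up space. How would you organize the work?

Complementation arises from shared function, whereas tolerating a tag can depend on packing, charge and processing that orthologs need not share. Your new fusion could therefore reach the correct compartment yet be completely inactive, so keep those lines. Build it alongside a shorter tag and another insertion site, and measure rescue against wild type, knockout and untagged complement before expanding. If none works, image the tagged ortholog as a stated surrogate. Confirm the location by blotting fractions for untagged native protein, with compartment markers and a lysis control.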